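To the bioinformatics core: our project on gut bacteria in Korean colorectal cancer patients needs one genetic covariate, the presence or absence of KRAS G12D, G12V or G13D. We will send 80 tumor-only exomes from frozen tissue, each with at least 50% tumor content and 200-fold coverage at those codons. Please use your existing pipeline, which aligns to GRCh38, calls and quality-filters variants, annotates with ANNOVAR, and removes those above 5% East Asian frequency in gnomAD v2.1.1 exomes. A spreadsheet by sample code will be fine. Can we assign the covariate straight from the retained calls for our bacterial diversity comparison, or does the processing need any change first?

Your mutations first have to be represented in the DNA you send. At 50% tumor content, a clonal heterozygous variant in a diploid region should make up about a quarter of the reads, or roughly 50 out of 200. Extra wildtype copies or subclonality would lower that, but there is ample margin for an ordinary KRAS driver. A very small subclone could be missed, which is an accepted limit for a covariate like yours. Frozen tissue also avoids formalin damage.

Those reads then pass through alignment and calling. KRAS has a related pseudogene, but codons 12 and 13 are routinely resolved against GRCh38, and all three changes are simple single-base substitutions. With that much support, they should survive normal quality filters. ANNOVAR may list several transcripts, but the main KRAS isoforms share the numbering at these codons, so the labels will agree.

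The frequency filter is the last place a true call could disappear. Cancer hotspots can appear in population databases, so removing everything listed in gnomAD would be a concern. Your pipeline removes only variants above 5%, and these are far below that in any population, however well the East Asian group represents Koreans. Although v2.1.1 was built on GRCh37, a standard GRCh38 liftover is available for ANNOVAR, so the pairing is unremarkable.

Without matched normals, many rare inherited variants will remain in the spreadsheet. That would matter for mutation burden, but you are reading only three activating changes, which in a colorectal tumor can safely be treated as somatic.

Yes, you can assign the covariate straight from the retained calls, and I am confident the processing needs no change. Code each sample as positive if it carries KRAS G12D, G12V or G13D, and as negative for those three variants otherwise.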